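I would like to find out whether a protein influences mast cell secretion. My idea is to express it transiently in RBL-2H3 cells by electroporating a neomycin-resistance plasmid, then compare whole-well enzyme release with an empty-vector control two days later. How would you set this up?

Let both transfections recover for 24 hours, expose both to 0.6 mg/ml G418 for another 24, and assay equal numbers of viable cells. Start with at least double your usual cells to allow for losses.

Without this step, a whole-well measurement can overlook a real effect. With it, a culture that is about half expressing becomes about nine-tenths expressing. Any stronger response probably comes from clearing out untransfected cells, though each survivor may also express more. Make this short selection your default, even for a transient experiment.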